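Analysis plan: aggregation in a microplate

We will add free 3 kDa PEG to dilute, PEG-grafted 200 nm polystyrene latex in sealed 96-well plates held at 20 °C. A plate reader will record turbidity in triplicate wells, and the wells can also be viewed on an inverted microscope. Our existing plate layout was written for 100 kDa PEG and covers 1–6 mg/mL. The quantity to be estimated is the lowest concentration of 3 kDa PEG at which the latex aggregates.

The usual approach would reuse the layout with slightly higher doses, but every well could then stay dispersed and leave no transition to estimate. PEG of 2–8 kDa appears to need perhaps 40–50 times the mass of 100 kDa PEG to flocculate such particles.

We will therefore use a 300 mg/mL stock to give final concentrations of 15, 40, 80 and 150 mg/mL, at constant latex concentration. Each plate will include polymer-free wells and 100 kDa controls at 1, 3 and 6 mg/mL.

Turbidity will be corrected against matching particle-free blanks. Because concentrated PEG alters the refractive index, and settling alone could miss early clusters, each well will be classified by both microscopy and sediment over up to two weeks. Flocs will be diluted below onset to test reversibility.

If only the long-chain wells aggregate, we will first try extending to about 300 mg/mL with a stronger stock. If any short-chain wells cluster while polymer-free wells remain dispersed, a second plate will refine the estimate around the lowest such dose.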